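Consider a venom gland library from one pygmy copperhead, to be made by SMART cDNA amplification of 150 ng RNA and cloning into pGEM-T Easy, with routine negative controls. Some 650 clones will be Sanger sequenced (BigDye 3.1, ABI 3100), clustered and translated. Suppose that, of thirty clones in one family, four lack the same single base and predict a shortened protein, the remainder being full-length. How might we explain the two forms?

I first wonder about miscalled bases, but random Sanger errors would hardly remove the same base four times, and clean traces from both strands would settle that.

Those traces only show what the plasmids contain, though. Could four clones descend from one early copying error? I estimate that 150 ng of RNA holds roughly a billion messages, and this family makes up about 5% of the library. Even with poor recovery, one faulty molecule could reach 13% of the family only through an extreme bottleneck.

Recurrent slippage is more credible. The full-length clones went through the same enzymes, but that does not cancel an error that repeatedly strikes one site, and negative controls cannot reveal it. Still, reaching 13% would probably require a long single-base run, roughly eight or more, which I could see directly in the sequence.

Unless the deletion sits in such a run, I would read the forms as two real transcripts, one from an allele or duplicated gene carrying a frameshift, possibly a transcribed pseudogene. Within a long run, I would suspect slippage instead. High-fidelity amplification of this snake's genomic DNA would check the assignment, and the shortened protein remains a prediction until detected in venom.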